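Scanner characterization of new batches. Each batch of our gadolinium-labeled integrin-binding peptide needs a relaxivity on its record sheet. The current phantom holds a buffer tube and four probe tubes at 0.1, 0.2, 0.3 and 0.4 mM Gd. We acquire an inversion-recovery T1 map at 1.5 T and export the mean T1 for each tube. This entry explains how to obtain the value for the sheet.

1. Expand the phantom to cover about 0.02 to 2.5 mM Gd. Peptide probes may self-associate, raising relaxivity in a way that four closely spaced tubes can conceal.
2. Include replicate blanks and dilute tubes, since their rates differ little.
3. Compute r1 = [1/T1(tube) − 1/T1(buffer)]/c at each concentration c, because a pooled slope favors the strongest tubes.
4. Record one relaxivity only if these values agree within error. Otherwise, list them by concentration and identify any dilute plateau. The effect is documented for few probes, so let your own tubes decide.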